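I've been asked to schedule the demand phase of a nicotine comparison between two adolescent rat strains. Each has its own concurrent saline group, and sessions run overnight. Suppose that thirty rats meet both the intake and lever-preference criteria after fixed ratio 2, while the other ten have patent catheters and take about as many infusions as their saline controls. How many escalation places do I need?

Leaving ten behind makes me pause, because an early cut can turn slow responders into apparent nonresponders. In this assay, the animals at risk are those that take substantial nicotine while pressing both levers. They may discriminate once infusions cost more, and omitting them can exaggerate a strain gap.

But that requires intake above the saline level, and none of my ten would have it. They would fail on consumption whatever their lever preference, so reassessment would add little.

I'll book thirty places for the nicotine rats and advance the qualifiers as usual. The ten will count as non-acquirers, staying in their strains' denominators when I calculate the proportions acquiring.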